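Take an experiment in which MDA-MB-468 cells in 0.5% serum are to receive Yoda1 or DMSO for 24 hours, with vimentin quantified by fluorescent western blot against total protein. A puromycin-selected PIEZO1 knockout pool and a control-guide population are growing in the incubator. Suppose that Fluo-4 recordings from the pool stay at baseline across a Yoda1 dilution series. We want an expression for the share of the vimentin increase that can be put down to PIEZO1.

Start with what makes up a band. In control cells given DMSO, the normalized signal is a baseline, A. With Yoda1 it becomes B, so B − A contains everything the compound does to vimentin in a day, by whatever route.

Editing may alter the baseline, so the pool has its own DMSO value, C, and its own treated value, D. Then D − C is what Yoda1 still does after editing.

The increase eliminated by the knockout is (B − A) − (D − C). Provided that the controls clearly respond, the share we can credit to the channel is:

Share = 1 − (D − C)/(B − A).

Inferring a share of one from Fluo-4 amounts to setting D equal to C without measuring either. That assumption fails in this system. In low serum, pooled knockout of PIEZO1 in MDA-MB-468 cells eliminates the acute calcium rise but only some of the vimentin increase. Possibly Yoda1 has another target, or possibly channel activity below the dye's detection limit is enough over a longer exposure. Nor can we assume that D exceeds C in our flasks. Late Yoda1 effects frequently go when PIEZO1 goes, and results differ from one lab to the next.

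The procedure follows from the four unknowns.

1. Seed both populations together and treat each with DMSO or the working Yoda1 dose.
2. Harvest at 24 hours and measure vimentin protein, since an earlier transcript supplies none of these terms.
3. Calculate the share within each independent repeat.
4. Describe a share between zero and one as partial reversal.

Nothing in the algebra identifies the source of D − C. It would be independent of PIEZO1 if the cells were truly null, which a pool does not ensure. The first thing to try for that question is remeasuring all four terms with validated null clones and their controls. From the pool, publish the measured share and list the balance as unassigned.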